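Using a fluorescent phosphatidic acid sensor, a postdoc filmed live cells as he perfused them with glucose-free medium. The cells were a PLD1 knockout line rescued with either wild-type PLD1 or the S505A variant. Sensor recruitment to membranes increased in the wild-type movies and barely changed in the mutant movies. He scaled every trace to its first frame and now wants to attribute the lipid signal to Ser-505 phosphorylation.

These movies cannot distinguish lost regulation from lost catalysis. S505A reportedly has no basal lipase activity, so rescue the cells with S505Q, which blocks phosphorylation and appears to retain it. Because support for this is limited, first assay lipase activity directly in fed cells at matched expression. Calculate (mutant − empty vector)/(wild type − empty vector), and film the response only for a variant scoring near one within replicate error. For an uncharacterized site, put both alanine and glutamine through that check, since resemblance to serine does not ensure function.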